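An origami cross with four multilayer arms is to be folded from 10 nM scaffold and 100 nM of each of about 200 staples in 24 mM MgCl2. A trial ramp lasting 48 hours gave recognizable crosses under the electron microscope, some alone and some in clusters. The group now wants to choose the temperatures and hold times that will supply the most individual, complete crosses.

Measure the folding window by light scattering, anneal only there, and cool quickly. The reasoning starts from particle mass.

For small particles, intensity is proportional to the sum of nM², where n is number concentration and M is mass. Take the scaffold's contribution as 1. Free staples, 2,000 per scaffold at about 1/200 of its mass, contribute only 2,000/200² = 0.05. Folding doubles the scaffold's mass, ideally quadrupling its signal, although real structures can give less. A rise therefore tracks folding, and a plateau shows that a step has done its work.

Denature at 67 °C and record near 350 nm while cooling 1 °C every 30 minutes. Select the steps with large rises, which may lie above 60 °C. Program 15 minutes at 67 °C, each selected step for its plateau time, and a quick drop to 4 °C. This often totals 1–4 hours. A longer ramp appears mainly to let finished crosses cluster.

Clusters also raise intensity, and evidence covers few designs, so check an agarose gel and image extracted monomers.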